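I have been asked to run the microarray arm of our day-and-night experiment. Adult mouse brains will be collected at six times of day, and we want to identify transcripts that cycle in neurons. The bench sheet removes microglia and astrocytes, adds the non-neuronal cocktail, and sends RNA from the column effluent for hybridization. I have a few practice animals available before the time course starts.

An array will report RNA from every cell the magnet missed. If endothelial carryover happens to be higher at night, I could mistake it for a neuronal rhythm. This cocktail gives 90% purity or more in some hands and leaves endothelium or oligodendrocytes in others, so I need my own evidence.

I will begin with RT-qPCR for Cldn5, Olig2 and Map2. If Cldn5 is prominent, I will split a suspension and process it with and without CD31 MicroBeads, using 10 µL per 20 µL of anti-biotin beads in the same incubation. Their benefit is thinly documented, so I want to see Ct(Cldn5) − Ct(Map2) increase. Each extra cycle means roughly half as much relative endothelial signal. If Olig2 is prominent, I will try taking out O4-positive cells before the cocktail goes in.

I also cannot budget on somebody else's recovery, since a brain might give only a few tens of thousands of neurons. I will compare my RNA yield with the array's requirement and, if necessary, use a single low-input workflow for all six times.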